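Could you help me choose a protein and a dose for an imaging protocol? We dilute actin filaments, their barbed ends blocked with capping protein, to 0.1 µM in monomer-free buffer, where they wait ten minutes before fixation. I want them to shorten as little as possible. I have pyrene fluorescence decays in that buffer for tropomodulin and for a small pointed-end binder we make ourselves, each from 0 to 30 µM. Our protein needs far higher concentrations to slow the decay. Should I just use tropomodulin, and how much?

Yes, provided its maximal protection is enough for your wait.

Decay curves can mislead when they are used to judge a capper's affinity or its ability to stop growth, because some proteins block subunit addition at far lower concentrations than they need to prevent loss. Your filaments, however, sit at 0.1 µM actin, well below the pointed-end critical concentration of about 0.6 µM. They will be shrinking, and shrinkage is what you measured. Your existing data can settle the choice.

1. Fit each decay to a single exponential, treating both proteins the same way.

2. Divide each rate by the rate of the matching control without a pointed-end binder. Call this relative rate r.

3. For each protein, fit r = 1 − A·c/(K + c), where c is its concentration, A is the maximal fractional inhibition, and K is the half-maximal inhibitory concentration. If your own protein's curve has not begun to level off by 30 µM, treat its A and K as poorly determined and use the measured rates directly.

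4. Compare the proteins at doses you can afford to use. Pay particular attention to A, since a fraction 1 − A of the control rate remains however much you add.

5. Choose the dose. To reach a fraction f of the maximal effect, use c = K·f/(1 − f). Nine times K gives 90%. Tropomodulin's midpoint is usually around 0.1 to 0.2 µM, which suggests 1 to 2 µM, but use your own fitted value.

6. Preincubate the filaments with the protein and include it in the dilution buffer, so that the final concentration is the one you chose.

7. Fix one sample immediately and another after ten minutes, and confirm that the change in length is acceptable.

In your protocol, you can state that tropomodulin was chosen because it slows pointed-end subunit loss at lower concentrations.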